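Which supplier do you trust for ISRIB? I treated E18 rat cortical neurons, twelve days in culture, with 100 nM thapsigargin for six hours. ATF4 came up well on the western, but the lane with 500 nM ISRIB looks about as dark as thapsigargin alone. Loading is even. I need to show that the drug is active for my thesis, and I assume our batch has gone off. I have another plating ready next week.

Your batch may be fine. In these neurons, at these doses, working ISRIB can leave ATF4 almost fully induced while bringing back part of general protein synthesis. The expectation of a vanishing band comes from cell lines. Nobody knows why neurons would differ, and the evidence is slim and not uniform across labs, so use next week's plating to check.

1. Put the same aliquot and thapsigargin dose on HEK293 cells in parallel. If ISRIB blocks ATF4 there, you do not need to reorder.
2. Divide the neurons among vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. Unlike ISRIB, this PERK inhibitor should strongly reduce your band, showing that it can be suppressed.
3. Measure translation, since this is the evidence your thesis needs. Treat for five hours, pulse for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and perform click detection. Quantify single neurons, and include a cycloheximide well to show that the signal reflects new protein.
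4. Double-label coverslips for MAP2 and ATF4 at about 6 and 24 hours, then compare background-subtracted nuclear ATF4 by cell type. Expect ISRIB to cause a slight drop in MAP2-positive cells and a large one in their MAP2-negative neighbors. A lysate hides that difference.
5. Blot for CHOP and heme oxygenase 1, which should stay up if the ATF4 response is preserved.
6. Calculate (Tg − Tg with drug)/(Tg − vehicle) for each assay, where Tg means thapsigargin. Zero means no reversal and one means complete reversal.

If translation moves partway back while neuronal ATF4 scores close to zero, you can write that ISRIB was active and selective in your cultures. Limit that claim to this stress level, and measure both again if you lower the thapsigargin.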